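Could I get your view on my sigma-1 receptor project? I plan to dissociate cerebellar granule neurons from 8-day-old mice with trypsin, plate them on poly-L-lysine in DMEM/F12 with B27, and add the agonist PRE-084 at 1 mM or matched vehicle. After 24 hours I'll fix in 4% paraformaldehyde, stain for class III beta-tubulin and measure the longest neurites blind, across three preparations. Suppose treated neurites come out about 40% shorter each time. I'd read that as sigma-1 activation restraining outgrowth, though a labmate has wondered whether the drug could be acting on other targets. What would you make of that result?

If the sigma-1 interpretation proved wrong despite clean controls, the likeliest culprit would be the dose. Matched vehicle accounts for the solvent, but cannot reveal what the drug acts on, and an off-target effect would repeat just as faithfully across three preparations.

PRE-084 binds sigma-1 with an affinity of a few to tens of nanomolar, and cell experiments commonly use roughly 0.1 to 10 µM. At those doses, selectivity would be a reasonable working assumption. At 1 mM, the drug is roughly ten thousand times or more above its binding constant. Sigma-1 would have been saturated far earlier, while sites with only micromolar affinity, potentially including other receptors and ion channels, would also be heavily occupied. Binding to albumin in B27 could not plausibly close that gap.

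There is also a problem that needs no receptor. PRE-084 is a lipophilic amine, and such compounds accumulate in lysosomes and perturb membranes at high concentrations. A millimolar exposure for 24 hours could readily stress or kill granule neurons. Stressed survivors would still stain for beta-tubulin and could easily have neurites 40% shorter.

The result would therefore most likely reflect toxicity or off-target action, as the labmate suspects, and would not show that sigma-1 restrains outgrowth. First check whether 1 mM was meant to be the stock concentration. Then test roughly 0.01 to 10 µM, counting live cells and pyknotic nuclei alongside neurite length. An effect can be attributed to sigma-1 if it occurs in healthy cells and disappears with an antagonist such as NE-100, also tested alone, or with receptor knockdown.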